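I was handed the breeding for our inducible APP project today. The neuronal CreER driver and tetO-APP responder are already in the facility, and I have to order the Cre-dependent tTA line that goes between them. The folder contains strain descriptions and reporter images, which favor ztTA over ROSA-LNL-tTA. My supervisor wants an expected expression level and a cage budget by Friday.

I am tempted to take ROSA-LNL-tTA's output and scale it up for ztTA's stronger promoter. But that assumes every step works in our cross, and ztTA can give no detectable APP transgene with drivers like ours. I'll order ROSA-LNL-tTA and estimate two to three times endogenous APP. For ztTA, I would write down endogenous levels only. This ranking has thin support, and any untested combination could be silent. I'll budget for a small pilot and request more cages once induced triples show human APP on a 6E10 blot beside a positive control.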